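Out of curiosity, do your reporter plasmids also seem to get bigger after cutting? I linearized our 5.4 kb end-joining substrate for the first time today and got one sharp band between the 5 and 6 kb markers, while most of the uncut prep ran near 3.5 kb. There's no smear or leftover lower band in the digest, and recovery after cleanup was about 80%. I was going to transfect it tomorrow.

Yes, that apparent growth is normal, and your digest sounds fine. Uncut plasmid is mostly supercoiled, so it is compact and runs faster than linear DNA of the same length. Around 3.5 kb is quite reasonable for a supercoiled 5.4 kb plasmid. Once cut, it runs at its true size against the linear ladder, which is exactly where your band is. Recovery of 80% is good too, so go ahead tomorrow.

Keep the DNA at 4°C overnight, or freeze it in aliquots if this batch will serve several experiments. Use the same batch across the conditions you compare, since traces of uncut plasmid too faint to see on a gel can contribute background in some reporters.

For the transfection, include an intact plasmid expressing a second color or a different luciferase to normalize for delivery, plus untransfected cells to set the background. If your reporter expresses when uncut, an equal mass of the circular prep makes a useful positive control. Reading at about 24 hours is a sensible starting point.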